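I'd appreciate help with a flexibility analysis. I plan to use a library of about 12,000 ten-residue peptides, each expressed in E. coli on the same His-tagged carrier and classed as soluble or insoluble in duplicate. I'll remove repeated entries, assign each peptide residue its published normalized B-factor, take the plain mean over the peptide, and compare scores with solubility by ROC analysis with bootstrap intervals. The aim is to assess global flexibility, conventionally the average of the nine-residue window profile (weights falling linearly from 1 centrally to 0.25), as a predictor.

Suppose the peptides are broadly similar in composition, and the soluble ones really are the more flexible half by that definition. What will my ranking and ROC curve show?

Your ranking will mix some soluble and insoluble peptides, and the ROC curve will understate a predictor that, on your supposition, should separate them perfectly. The more alike the compositions are, the closer the curve will fall to the diagonal.

The reason is that the plain mean and the averaged window profile are different quantities in such short sequences. In a long protein, nearly every residue passes through every window position, so the two almost coincide. A ten-residue peptide holds only two complete nine-residue windows. Averaging them gives weights of about 2.4%, 6.5%, 10.1%, 13.7% and 17.3% to positions one to five, mirrored over positions six to ten. A central residue thus counts about seven times as much as a terminal one, whereas your mean gives each 10%.

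Your score therefore sees composition alone and misses where the flexible residues sit. If the peptides vary as much as independent random draws from one amino acid pool, the two scores would still correlate well, giving an AUC of roughly 0.9, with errors concentrated near the middle. If they are close to rearrangements of the same residues, your scores will be nearly tied and the AUC will approach 0.5. With 12,000 peptides, the bootstrap interval will be narrow around the reduced value.

Calculate the two weighted windows for each peptide and rank by their average instead. Under your assumption, that gives an AUC of 1, apart from errors in classifying solubility.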